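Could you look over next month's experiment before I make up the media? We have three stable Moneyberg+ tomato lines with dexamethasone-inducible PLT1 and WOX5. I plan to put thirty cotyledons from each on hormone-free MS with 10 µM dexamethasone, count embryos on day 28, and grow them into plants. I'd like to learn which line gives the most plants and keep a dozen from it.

Please leave the dexamethasone out of those plates and supply it in alginate beads. Your version would look wonderful on day 28, with globular structures everywhere, but they stall before making cotyledons. You'll see fewer embryos with beads, and you'll be able to raise plants from them. The reason for the stall is still uncertain, but the remedy doesn't depend on settling it.

On setup day, dispense sterile 1.6% alginate, 10 µl at a time, into plenty of 1% calcium chloride. Give the beads over an hour in liquid MS with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8. Next, move them to that solution plus 10 µM dexamethasone. I'd try two hours, though that timing is only my guess.

Arrange your cotyledons adaxial side up on hormone-free MS and start with a bead apiece. Give a few from each line solvent-only beads.

From day 28, tally only embryos with cotyledons, and expect shoots around week eleven. Then pick the line with the most rooted plants per explant.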